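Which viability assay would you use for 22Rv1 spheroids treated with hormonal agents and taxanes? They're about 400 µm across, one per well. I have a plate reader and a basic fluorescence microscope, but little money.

I'd track spheroid size by brightfield imaging, which is free, and finish with CellTiter-Glo 3D on the same wells. It's the one reagent worth paying for, because it lyses spheroids of that size well and is sensitive enough for one per well. Your reader will need a luminescence mode.

Photograph them at dosing and every two or three days, measure the area in Fiji and normalise each spheroid to its own starting size. Use about six per condition, avoid the edge wells and refresh treatments by half-medium changes. Allow 7 to 10 days for hormonal agents, which mostly slow growth, and 4 to 7 for taxanes. Size alone can mislead with taxanes, as dying spheroids may loosen and look bigger.

At the end, add a volume of reagent equal to the medium, shake hard for five minutes, leave for 25 minutes at room temperature and read in a white plate. Taking each well down to 50 µL first halves the cost. Reading a few spare spheroids on the day of dosing lets you distinguish arrest from net cell loss.

If that's still too expensive, or you have no luminescence, use resazurin made up from powder, at about 44 µM final for four hours or longer, reading at 560/590 nm. It costs pennies but penetrates compact spheroids poorly, so a drug that loosens them can make them look more viable. Check it against your images. Abiraterone acetate and enzalutamide can also raise resazurin signal per cell in androgen-deprived monolayers. That may not apply to spheroids, but check a few against DNA content before relying on it for those drugs. Propidium iodide with Hoechst on a few spare wells is a cheap way to show death, though only qualitatively on a basic microscope, and untreated spheroids may develop dead cores as they pass about 500 µm. I'd skip MTT.

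Bear in mind that 22Rv1 expresses AR-V7 and is fairly resistant to enzalutamide and abiraterone, so a weak response needn't mean the assay has failed. Include a full-kill control, such as 1% Triton X-100 added to spare wells, and LNCaP spheroids as a sensitive comparison if you can borrow some.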